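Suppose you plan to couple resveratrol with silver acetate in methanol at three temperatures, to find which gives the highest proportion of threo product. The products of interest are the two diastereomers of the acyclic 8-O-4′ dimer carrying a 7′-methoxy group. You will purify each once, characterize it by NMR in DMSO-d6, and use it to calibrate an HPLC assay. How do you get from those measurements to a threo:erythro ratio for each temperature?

The threo fraction is the amount of threo divided by the sum of both isomers. HPLC supplies the amounts, but NMR supplies the names. Swap the names and a fraction f becomes 1 − f, so the worst temperature looks like the best.

Consider how the names are usually obtained. A vicinal coupling reflects the dihedral angle between two protons, averaged over the conformations present. The neolignan rule requires that average to be clearly larger for threo. In DMSO-d6, however, both isomers of these dimers give J(7′,8′) of about 6–7 Hz, possibly through freer rotation about the connecting bond. With methyl ethers, threo is only about half a hertz higher, which is too little to support your whole comparison.

You therefore need a quantity that still differs, and the shifts of the two stereogenic carbons do. That leads to these steps.

1. Record carbon spectra of both methyl ethers in DMSO-d6 with identical conditions and referencing. An offset between spectra can equal the difference you want, which also rules out fixed cut-offs.
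2. Locate C-7′ and C-8′ by HSQC and HMBC. In methyl ethers, C-7′ is the further downfield of the two.
3. Subtract one isomer's shifts from the other's. Expect about 0.5 ppm at C-7′ and 1 ppm at C-8′, the clearer marker.
4. Following literature precedent, name the isomer with both carbons downfield threo.
5. Rerun both proton spectra in acetone-d6 and see whether that isomer has the wider H-8′ doublet. Ethers may fail to separate there.
6. Attach the names to the HPLC peaks, convert areas to amounts, and calculate each ratio.

If the acetone couplings are equal or reversed, report ratios by elution order with tentative names while you seek an authentic standard or crystal structure. If they agree with the carbons, report threo:erythro ratios and choose the temperature with the largest threo fraction.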